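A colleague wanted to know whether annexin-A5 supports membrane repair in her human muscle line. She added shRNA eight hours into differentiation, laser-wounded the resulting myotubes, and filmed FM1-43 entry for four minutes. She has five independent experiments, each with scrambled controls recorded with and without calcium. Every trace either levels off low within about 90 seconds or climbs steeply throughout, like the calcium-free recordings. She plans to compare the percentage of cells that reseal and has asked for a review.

Most people would first count each low plateau as a resealed cell, and here that is the right analysis.

That reading becomes unreliable when partial knockdown produces slow rises or very high plateaus, probably because cells retain different amounts of protein. About half the traces can then be unclassifiable, and counting only obvious failures understates the defect. The remedy is to map the myotubes on a gridded dish and score which remain an hour after wounding. Her traces, however, all fall into two distinct groups, so she can proceed as planned.

1. She should confirm depletion in myotubes by immunofluorescence, since a blot includes unfused myoblasts. Adding shRNA after differentiation began was sensible, because earlier annexin loss can block fusion.
2. She should verify that both groups received matching wounds of about one square micrometer in 2 mM calcium, at a dose that most controls survive.
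3. She should subtract background and plot each cell separately, ideally with a point every one to two seconds.
4. She should set the category boundaries from her scrambled controls with and without calcium, then call low plateaus repaired and large continuing rises unrepaired.
5. For each condition in each experiment, she should divide repaired cells by all wounded cells. She can then compare the groups across the five experiments, aiming for about 100 cells per condition in total.
6. She should confirm any defect with a second shRNA or a rescue before attributing it to annexin-A5.

Laboratories have had mixed results with this assay after partial knockdown, so she should check the separation again whenever she changes the hairpin or cell line. For the recordings in hand, the percentage that reseal answers her question, and she has no need to repeat the work on grids.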